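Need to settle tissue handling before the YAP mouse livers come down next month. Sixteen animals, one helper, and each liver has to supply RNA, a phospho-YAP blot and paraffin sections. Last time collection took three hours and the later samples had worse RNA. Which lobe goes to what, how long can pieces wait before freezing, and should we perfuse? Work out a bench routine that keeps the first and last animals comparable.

Take one mouse at a time, skip perfusion, and have tissue frozen within two to three minutes of death. Your later RNA probably suffered from waiting, so euthanize each animal only when the bench is ready. Perfusion adds variable delay that can shift phospho-YAP, and is only worthwhile if blood would spoil your staining.

Use the left lateral lobe for both molecular samples. Immediately snap-freeze two 50 to 100 mg pieces for protein in liquid nitrogen, then two 20 to 30 mg pieces for RNA. Avoiding the gallbladder, cut 3 to 4 mm median lobe slices into at least ten volumes of 10% neutral buffered formalin. Fix for 24 hours at room temperature, then transfer to 70% ethanol. If you need liver weight, weigh quickly before cutting.

You dissect while your helper freezes and records times. With prelabelled tubes, six minutes per mouse finishes in about 100 minutes. Alternate experimental groups, use the same euthanasia method and keep feeding status consistent. If rehearsal suggests over two hours, run two balanced sets of eight at the same time on consecutive mornings.

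Store at −80 °C and never let pieces thaw before lysis. Homogenize straight into TRIzol, or cold RIPA with protease and phosphatase inhibitors, and blot total YAP alongside. If nitrogen handling is the bottleneck, put thin RNA pieces in RNAlater overnight at 4 °C.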